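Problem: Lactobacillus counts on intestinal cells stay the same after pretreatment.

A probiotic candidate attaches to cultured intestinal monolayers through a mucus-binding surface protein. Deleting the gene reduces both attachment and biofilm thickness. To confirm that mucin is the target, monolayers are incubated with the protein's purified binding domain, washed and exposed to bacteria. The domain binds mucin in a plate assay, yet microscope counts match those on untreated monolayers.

Possible cause: A protein that builds biofilm may bind to itself. Its domain could therefore mask mucin while offering bacteria a new foothold, leaving the total unchanged. Omitting zinc does not exclude this.

Remedy: Change the blocker to a different adhesin's domain that recognises the same mucin sites and does not aggregate your strain. Compare it with buffer, the original domain and a related nonbinding domain. Begin with 6 µM of each for 40 minutes at room temperature, wash, and add bacteria for one hour at 37 °C. Include the deletion mutant for background. In three independent cultures, score at least ten cells per condition blind. Report counts as a percentage of the buffer mean, together with the fraction of bacteria in clumps.

Interpretation: Specific inhibition by the replacement supports mucin binding. New clumps with the original domain suggest bridging, whereas flat counts without clumps call for an activity check and titration. This explanation rests on limited staphylococcal evidence, so test whether your immobilised domain captures the parent but not the mutant.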